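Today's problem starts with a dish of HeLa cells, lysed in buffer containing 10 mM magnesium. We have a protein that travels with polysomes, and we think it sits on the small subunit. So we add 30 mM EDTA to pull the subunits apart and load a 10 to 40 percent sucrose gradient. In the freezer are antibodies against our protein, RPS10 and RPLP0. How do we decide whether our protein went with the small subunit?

Most of you would compare it with RPS10, and in untreated lysate that would be fine. But magnesium helps rRNA stay folded, and when you take it away, some proteins fall off. At this EDTA concentration, RPS10 appears to come off essentially completely. Expect it at the top of the gradient, well away from 18S rRNA. RPLP0 comes off partly, so expect it both with the large subunit and in a pool without 28S. You have to find the subunits by their RNA.

First, run an untreated sample alongside, and keep every fraction, including the layer you loaded. Throw that away and RPS10 may seem to have vanished.

Second, prepare RNA and protein from each fraction. Use the absorbance trace with 18S and 28S to mark the subunits. Do this for each tube, because loosened subunits sediment more slowly than native ones.

Third, blot from top to bottom, with an input lane. If you want another small-subunit marker, show that it follows 18S in this buffer. Don't reach for RPL5 to replace RPLP0, since it can leave with the 5S RNP.

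Fourth, estimate release. Divide each band's signal by the proportion of that fraction you loaded. Add up the corrected values for light fractions lacking the relevant rRNA, and divide by the corrected total.

Fifth, verify that polysomes and 80S ribosomes collapsed and that the rRNA survived intact. Full-length protein at the top then points to release rather than breakdown.

Now look at our candidate. Traveling with 18S supports our idea. Sitting at the top does not refute it, because a real ribosomal protein can sit there too.

Our knowledge of RPS10 here rests on qualitative blots from one human line at one dose. We don't know whether it leaves alone or which of its neighbors stay, so check again whenever you change species, buffer or dose.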